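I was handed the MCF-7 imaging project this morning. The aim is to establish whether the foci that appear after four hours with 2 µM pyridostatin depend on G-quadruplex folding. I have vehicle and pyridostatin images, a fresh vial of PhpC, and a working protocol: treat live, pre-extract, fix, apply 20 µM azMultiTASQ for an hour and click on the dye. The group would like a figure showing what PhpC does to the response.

My instinct is to look for fewer foci with both compounds than with pyridostatin. But that assumes PhpC adds none of its own. Under this staining it can push nuclear counts up by about half and cytoplasmic counts up severalfold, enough to bury real suppression. That behavior is not widely established, so I need to see it in our cells.

I will therefore set up vehicle (V), ligand (L), PhpC alone (P) and both (PL), with 20 µM PhpC going in an hour early. What I am looking for is a smaller climb from P to PL than from V to L.

I will score the two compartments separately, leave out nucleoli and hold thresholds constant within each run. Each run's means give me R = (PL/P)/(L/V). I need a clear rise in L/V and log R reliably below zero across runs. A high P could lower R unaided, so I also want PL − P below L − V, with individual spots still distinguishable.

P/V gets its own panel. Afterward I will repeat the layout with γH2AX, probably at 10 µM pyridostatin.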